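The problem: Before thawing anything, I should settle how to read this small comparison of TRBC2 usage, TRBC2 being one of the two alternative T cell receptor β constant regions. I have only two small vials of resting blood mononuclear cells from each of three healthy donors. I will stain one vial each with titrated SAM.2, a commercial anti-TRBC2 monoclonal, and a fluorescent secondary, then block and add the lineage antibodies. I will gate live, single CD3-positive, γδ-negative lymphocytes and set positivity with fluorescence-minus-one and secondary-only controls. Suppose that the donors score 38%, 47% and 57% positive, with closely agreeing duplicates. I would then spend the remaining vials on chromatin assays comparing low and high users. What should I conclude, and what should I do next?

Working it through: Your duplicates would make counting noise an unlikely explanation for that spread, so consider what could reproducibly give the same numbers in donors with equal usage. Dead cells, doublets and γδ cells are gated out. Secondary background is measured, and blocking should stop the secondary from capturing lineage antibodies. Those explanations largely fall away.

All of those controls, however, address false positives. None shows that an unstained αβ cell actually uses TRBC1. From general knowledge, TRBC2 usually accounts for a little over half of these cells, so 38% is possible but could also mean that some were missed. The two constant regions differ at very few residues, and TRBC2 itself has inherited coding variation. If SAM.2 binds one variant poorly, a carrier would look like a low user. Because each T cell generally expresses one β chain, a heterozygote could have a perfectly bright positive population while other TRBC2 cells sat in the negative gate. I do not know that SAM.2 behaves this way in your donors, and results on whether it undercounts at all differ between labs, but titration and duplicates would not exclude it.

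There is a direct way to separate the readings. True low usage requires correspondingly high TRBC1, so your donors should score about 62%, 53% and 43% for that chain. Missed cells would leave a gap in the total. Masking of CD3 by the bound antibody and secondary is another possible source of undercounting, and it should also disturb the total if TRBC1 is measured separately.

For now, I would conclude only that the donors differ in SAM.2 staining. Since nothing is thawed, split each first vial and stain one portion with an anti-TRBC1 antibody such as JOVI.1, using the same gates. A separate tube avoids competition between the two antibodies and costs few cells. If the fractions sum to nearly 100% in every donor, you can be fairly confident of the ranking and proceed to an exploratory chromatin comparison. If the low donors fall short, keep the remaining vials frozen, because you may have ranked antibody recognition.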